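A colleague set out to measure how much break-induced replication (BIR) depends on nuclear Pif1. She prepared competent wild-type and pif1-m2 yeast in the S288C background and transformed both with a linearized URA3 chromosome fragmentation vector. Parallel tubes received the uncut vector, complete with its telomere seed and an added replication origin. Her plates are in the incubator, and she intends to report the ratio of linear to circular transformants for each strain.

Dividing by the uncut vector is customary because a circle needs no repair, but a circle carrying a telomere seed can give no transformants in pif1-m2. A zero leaves her ratio undefined, while a depressed count inflates it and could hide a BIR defect. Plating more cells is unlikely to rescue it.

She should repeat the experiment with a URA3 CEN/ARS plasmid that has no telomeric sequence. One portion of each competent preparation gets 100 ng of that plasmid, and another gets 100 ng of linear vector. After correcting each count for the fraction plated, she should divide linear colonies by seed-free colonies, over at least three independent experiments.

Wild type must be measured again in the same way. The new plasmid may transform better and lower every ratio, so her existing wild-type plates cannot supply the baseline.

The failure is known for one vector, and the seed is the likely but untested cause. She can check by transforming the same circular backbone with and without it.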